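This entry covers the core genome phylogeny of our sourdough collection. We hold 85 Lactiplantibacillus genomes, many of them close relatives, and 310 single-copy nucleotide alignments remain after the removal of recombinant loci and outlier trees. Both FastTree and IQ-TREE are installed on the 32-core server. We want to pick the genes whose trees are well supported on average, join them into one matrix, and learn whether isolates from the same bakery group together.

1. Build the gene trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one locus per core. The choice of program matters most. FastTree's SH-like supports are much higher than IQ-TREE's SH-aLRT supports even on a common scale, so a threshold that rejects roughly half the loci under IQ-TREE may reject hardly any under FastTree. Allow several times FastTree's running time, and narrow the candidate models with `-mset` if needed.

2. Calculate each score as the sum of internal supports divided by their number, then divide by 100. Include zeros, because unresolved branches should count against a locus. Begin with a threshold of 0.7–0.75.

3. If FastTree is unavoidable, give it its own threshold. Run `FastTree -nt -gtr -gamma` in double precision, which handles very short branches better. Score about 50 representative loci with both programs and choose the FastTree value that best matches IQ-TREE's decisions, expecting it to be higher. This calibration is untested, so verify it on other loci. Return to IQ-TREE if the rankings differ greatly, because moving a threshold cannot repair a different order.

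4. Examine the score histogram and the share retained. If FastTree passes almost everything, rescore a sample with IQ-TREE before describing those genes as informative. This also measures the gap in your own data, which is useful because it is known mainly from closely related bacteria.

5. Infer the concatenated tree in IQ-TREE with model selection and several independent searches, since one search may miss the best tree.

6. Compare the bakery groupings with those from all 310 loci, because filtering is not proven to give a more accurate species tree. A match says little when the two matrices are nearly identical.

7. Record the program, model and retained fraction beside the threshold, which cannot be interpreted without them.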